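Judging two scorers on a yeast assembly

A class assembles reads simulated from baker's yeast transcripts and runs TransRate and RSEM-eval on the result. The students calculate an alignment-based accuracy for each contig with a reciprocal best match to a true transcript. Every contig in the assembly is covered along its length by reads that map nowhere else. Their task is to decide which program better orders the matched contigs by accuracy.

Calculate one Spearman correlation with accuracy per program over all matched contigs, and compare them using a paired bootstrap interval for the difference.

This comparison can mislead when accurate but redundant contigs surrender their reads to longer ones and collect at the bottom of the score range. Results are then needed with and without those contigs, because the ranking may reverse. Here, every contig is covered by uniquely mapping reads, which no competitor can take. The single analysis therefore answers the question for this assembly.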